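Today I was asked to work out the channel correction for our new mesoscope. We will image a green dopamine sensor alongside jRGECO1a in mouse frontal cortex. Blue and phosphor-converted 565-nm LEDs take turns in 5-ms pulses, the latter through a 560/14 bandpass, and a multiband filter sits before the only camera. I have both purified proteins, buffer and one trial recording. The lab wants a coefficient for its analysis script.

It is tempting to measure red into green and stop, but that assumes F565 contains only red fluorescence. Our LED also produces light around 425 nm, and the bandpass may let it reach the dopamine sensor. I would then be subtracting some green signal from itself.

So hardware comes first. I will look up the out-of-band transmission, mount a 450-nm longpass on the 565-nm source, and image the green protein with and without it. I have no dependable figure for the leak, but any loss beyond normal filter attenuation exposes it and means redoing the trial recording.

With the longpass mounted, I will image both proteins and buffer across powers and exposures. At each ratio of off-peak to on-peak energy (power × exposure), C is the slope of blank-subtracted off-peak versus on-peak fluorescence. The script gets C(red) at our settings and applies F470 − C(red) × F565 ahead of ΔF/F, unless the term is too small to justify the noise. A negative cross-correlation dip at zero lag will warn me of oversubtraction.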